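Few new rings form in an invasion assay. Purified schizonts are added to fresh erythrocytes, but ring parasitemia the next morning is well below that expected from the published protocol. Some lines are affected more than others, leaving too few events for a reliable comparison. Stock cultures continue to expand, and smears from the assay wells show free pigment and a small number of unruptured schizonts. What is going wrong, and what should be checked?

Free pigment with few remaining schizonts suggests that egress is happening but invasion is failing. Since stocks grow, my best bet is schizont handling. Assuming P. falciparum, check these in order:

- Schizonts may be damaged or harvested too young. Keep purification brief and warm, wash out Percoll thoroughly, and harvest each line when segmented, since cycle lengths differ.
- Well conditions may be poor. Use warm, gassed medium with 1 to 2% schizonts at 2% hematocrit, and try gentle shaking.
- Target cells may be old or from an unfavorable donor. Use blood under two weeks old that supports your stocks.
- Input may be overestimated. Smear immediately after mixing and calculate rings per schizont added.

To separate these, compare purified and unpurified schizonts from one good and one poor line, in both assay blood and stock blood. Smear at zero, four and about 20 hours. Failure only after purification implicates handling, failure in one blood implicates the cells, and failure throughout points to the wells. Abundant free pigment at time zero means rupture during preparation. If your assay and stock media differ, try the stock medium too, since switching between human serum and AlbuMAX affects some lines' growth more than others, possibly at invasion.

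If timing is the problem, hold schizonts in 1 to 2 µM Compound 2 for up to four hours, then wash to release them together. Otherwise, fall back on unpurified synchronous cultures with dye-labeled target cells, and count more events.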